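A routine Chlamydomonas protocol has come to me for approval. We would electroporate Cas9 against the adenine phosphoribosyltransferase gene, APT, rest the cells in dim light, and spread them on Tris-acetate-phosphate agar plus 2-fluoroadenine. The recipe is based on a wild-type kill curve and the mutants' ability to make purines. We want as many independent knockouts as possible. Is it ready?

Both justifications are indirect. Showing that parents die and arguing that mutants should live leaves open how many fresh mutants actually grow, and a wasteful medium can still look successful. If these plates are wasteful, we'll lose lines and assume that editing is inefficient.

My grounds for asking come from Phaeodactylum. There, 5 µg/ml adenine substantially improves APT knockout recovery on 10 µM 2-fluoroadenine and selection holds, although adenine injures the wild type and the mutants lack its salvage enzyme. Nobody knows why, so I can't assume it carries over to a green alga.

I'll approve a pilot. Half of one electroporation goes on our current plates, and half on the same plus 5 µg/ml adenine, with guide-free cells on each. We'll switch only if confirmed knockouts per cell plated increase and the control remains clear.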